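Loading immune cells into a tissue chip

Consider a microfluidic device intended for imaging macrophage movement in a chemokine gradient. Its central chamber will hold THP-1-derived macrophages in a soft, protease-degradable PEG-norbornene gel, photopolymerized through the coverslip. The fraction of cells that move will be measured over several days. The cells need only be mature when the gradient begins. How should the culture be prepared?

Migration records come from cells that have passed through differentiation, loading and curing, and a cell killed along the way is easily scored as stationary. The customary sequence, in which macrophages are made in a flask and then embedded, can leave few alive in this type of gel. THP-1 cells embedded as monocytes and differentiated afterward remain highly viable for a week and gain macrophage markers. Detachment injury or greater sensitivity to curing radicals may account for the difference.

The preferred procedure is as follows.

1. Prepare precursor with 7 mM norbornene groups on eight-arm PEG, 5 mM degradable linker thiols, 2 mM laminin-derived adhesion peptide and 2 mM LAP, containing 5 million monocytes/mL.
2. Fill the chambers and cast spare gels for marker analysis. Expose both to 365 nm light for 2 minutes, with 10 mW/cm² reaching the gel.
3. Supply each gel with 500 µL of RPMI culture medium containing 200 nM PMA for 72 hours, through the reservoirs in the case of chips. Reserve controls without PMA. Wash twice before applying chemokine.
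4. Perform live/dead staining in parallel chips on days 1, 3 and 7.
5. Digest four gels, preferably recovered from chips, in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes. Pellet at 150 × g for 5 minutes, and measure CD11b and CD68 by flow cytometry alongside untreated and plastic-differentiated cells.

Because findings differ between laboratories, survival should be checked in the device itself. Load about three chips in each order, measuring viability beforehand and on days 1 and 3, and replate a portion of the harvested macrophages. Death among replated cells calls for a better harvest or PMA treatment, whereas failure of both orders directs attention to the gel and cure.

Unless flask-made macrophages prove to survive and function well in the chip, load monocytes and differentiate them in the chamber.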